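A crystallographer who adds only zinc to an enzyme naturally assumes that its metal sites hold zinc. Yet manganese, probably from the bacterial host, can remain. Told that the metal is zinc, the software explains the weaker scattering by calling the sites partly empty.

Psychologists meet something similar when mapping where remembered dots drift within a picture. If they preset too few attracting points, the fit merges neighbouring regions and misplaces them. In both cases, an untested choice corrupts whatever remains adjustable.

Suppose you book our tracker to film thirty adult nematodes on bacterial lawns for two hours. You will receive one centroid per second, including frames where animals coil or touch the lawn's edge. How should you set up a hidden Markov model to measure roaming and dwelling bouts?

Your model also needs an advance choice, the shape of each state's scatter, and a wrong shape will be paid for elsewhere. That shape corresponds to the metal or the point count, and the state labels to the adjustable quantities. Under a Gaussian, one odd centroid is overwhelming evidence for a switch, so bouts come out too short, even after a log-like transform.

We recommend Student's t emissions with five degrees of freedom. Unlike the preset count, some constraints help here: share one covariance across states, and fix switching near 1/86,400 per frame, releasing both for one pass after convergence. Supply asinh-transformed speed and acceleration, whose correlation helps identify dwelling. Turning angle is noisy at low speed, so replace it with a flag for reversals.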